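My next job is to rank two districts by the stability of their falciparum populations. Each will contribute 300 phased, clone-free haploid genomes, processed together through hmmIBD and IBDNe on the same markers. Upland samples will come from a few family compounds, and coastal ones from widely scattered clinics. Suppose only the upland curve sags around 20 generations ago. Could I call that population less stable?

A batch effect is the obvious objection, but processing is shared. The groups do differ in how tightly their members were sampled. Tight sampling captures more immediate kin, and their influence on a fitted curve can show up at quite another date, making a difference in collection look like a difference in history.

The compounds probably supply more sibling parasites, so I might label the uplands fragile merely because of where we drew blood.

Simulations show that correctly called segments less than 1.5 generations old can produce part of this sag, and that taking them out greatly lessens it. Experience elsewhere is mixed, so I'll check with smooth simulated histories under both sampling schemes, before and after removing those segments.

Since I can't age real segments, I'll calculate each pair's IBD as a fraction of the map and look for siblings, often at a quarter to a half. I'll prune both districts at several thresholds reaching that range, using the simulations to calibrate this unvalidated step against inflated recent estimates. The minimum stays at 2 cM, because raising it spares sibling segments and harms older estimates. I'll compare broad trends, and won't rank the districts on the sag.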